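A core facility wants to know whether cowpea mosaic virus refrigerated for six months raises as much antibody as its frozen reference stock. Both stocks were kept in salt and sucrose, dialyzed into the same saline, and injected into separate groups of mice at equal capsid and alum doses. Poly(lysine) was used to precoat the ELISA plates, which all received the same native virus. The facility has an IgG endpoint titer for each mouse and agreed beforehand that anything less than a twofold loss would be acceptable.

Use the ordinary ratio of geometric mean titers, refrigerated over frozen, and interpret it as the effect of storage. The calculation follows from how the titers are generated.

1. Write each animal's titer as T = B × S × F × E. Here B is the baseline response as read by this assay, S is the storage effect, F is the effect of other injected ingredients, and E is individual variation. These factors multiply because antibody responses tend to vary by folds.

2. Take logarithms, giving ln T = ln B + ln S + ln F + ln E. Subtracting group means removes the shared baseline and leaves the storage difference, any formulation difference, and sampling noise.

3. Decide whether F differs between groups. It could if one stock had been released from poly(lysine)/poly(glutamate) coacervates and injected with alum. Limited evidence suggests that such material raises less IgG even when fully infectious, possibly because residual polypeptides mask epitopes or compete for alum. Here the poly(lysine) is on the assay plates. It never entered a mouse or touched the alum, and all sera meet the same coating. Dialysis also matched the vehicles, so F cancels.

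4. Calculate d, the mean log titer of the refrigerated group minus that of the frozen group. The estimated storage ratio is R = exp(d).

5. Calculate SE = √(s₁²/n₁ + s₂²/n₂), where each s is a group's standard deviation of log titers and each n is its number of mice. Replicate wells do not count as additional animals.

6. Form the 95% confidence interval as exp(d ± t × SE), taking the critical t value with Welch's degrees of freedom.

7. Accept refrigeration if the lower bound exceeds 0.5. An interval spanning 0.5 is inconclusive, while one wholly below it indicates an unacceptable loss.

The existing two groups are the right comparison, and no polypeptide control groups are needed.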